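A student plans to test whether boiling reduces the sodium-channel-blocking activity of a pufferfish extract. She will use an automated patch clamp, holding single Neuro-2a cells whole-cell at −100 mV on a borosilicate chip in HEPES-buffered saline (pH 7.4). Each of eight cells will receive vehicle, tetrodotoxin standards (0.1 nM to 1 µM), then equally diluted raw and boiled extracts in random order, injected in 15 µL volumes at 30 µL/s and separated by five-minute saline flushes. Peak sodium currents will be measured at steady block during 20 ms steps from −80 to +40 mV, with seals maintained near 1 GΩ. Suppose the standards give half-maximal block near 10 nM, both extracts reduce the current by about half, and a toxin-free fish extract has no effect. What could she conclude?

I'll start with where the toxin could go during boiling. Tetrodotoxin is nonvolatile and stays in the water, so it won't leave with the steam, and little should follow coagulated protein. It tolerates brief heating in mildly acidic solution, although prolonged or alkaline heating converts it to much weaker products. Evaporation could hide such a loss by concentrating what remains, but masking a twofold loss would mean losing half the water. That would be obvious, and restoring the starting volume removes the issue.

After dilution, the toxin passes through the fluidics and over glass. I expect little to stick, since it is very polar and saline supplies a huge excess of competing cations. Standards take the same route, and their half-block near 10 nM suggests that delivery works.

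Next it binds the channels, and I wonder whether the 1 µM standard could linger into the extract measurements. Tetrodotoxin binds reversibly at the outer pore, doesn't accumulate in membranes, and dissociates over seconds to roughly a minute. Five minutes of flushing should leave very little bound. To mimic half-block, about 1% of the top standard would have to remain in the bath, which is unlikely after flushing and would show as a depressed baseline. She can confirm recovery in her recordings and normalise to the current just before each application, which also handles gradual rundown. The inactive toxin-free extract further argues against nonspecific block by fish material.

Finally, could the readout conceal a real difference? Half-block is the responsive part of the curve. Losing half the toxin would reduce block from 50% to about 33%, whereas losing a tenth would give about 47% and could be missed.

I think she can conclude that this boiling treatment did not appreciably reduce sodium-channel-blocking activity. Both diluted extracts contain roughly 10 nM tetrodotoxin equivalents, although the assay neither identifies the blocker chemically nor excludes a small loss.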